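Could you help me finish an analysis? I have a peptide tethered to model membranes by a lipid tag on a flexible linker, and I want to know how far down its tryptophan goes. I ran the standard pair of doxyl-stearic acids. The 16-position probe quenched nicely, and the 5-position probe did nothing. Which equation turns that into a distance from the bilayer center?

No equation does. An exposed tryptophan can give this pattern, probably because 16-doxyl reaches up to the interface. Evidence for that mechanism is thin, so check that both probes incorporated.

Instead, titrate acrylamide with and without membranes, fitting unquenched over quenched intensity to 1 + Ksv[acrylamide], and compare emission spectra. Claim burial only if membranes sharply lower Ksv and shift emission blue. Demonstrate binding separately with di-8-ANEPPS, since free peptide looks exposed too. If bound peptide keeps most of its Ksv and emits near 350 nm, place the tryptophan at the surface.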